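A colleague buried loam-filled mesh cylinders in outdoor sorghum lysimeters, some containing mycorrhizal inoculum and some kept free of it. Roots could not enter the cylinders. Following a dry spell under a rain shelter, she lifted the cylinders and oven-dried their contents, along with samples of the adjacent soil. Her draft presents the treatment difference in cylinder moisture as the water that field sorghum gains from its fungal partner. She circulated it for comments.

Review: Field soil contains no mesh, and that matters for this claim. As loam dries, a cylinder wall can behave like a partial air gap. Control cylinders then stay artificially wet, and hyphae get credit for moving water that would ordinarily have flowed toward roots unaided.

She needs baselines with and without the wall. She should prepare replicate fungus-free cores, 5 cm tall and at lysimeter density, with horizontal mesh halfway up in half of them. After saturation, they should dry from the top, with twice-daily weighing and tensiometers logging 1.25 cm either side of mid-height. Mesh is obstructing flow if it widens the potential difference at comparable flux.

Her adjacent samples, converted to potentials through a retention curve, stand in for the upper sensor. The corresponding lower readings, converted back, predict cylinder moisture with and without mesh. If controls fit the former and colonized cylinders fit the latter, bridging is explanation enough. She should allow for replicate error and differing distances and drying rates, and mark extrapolations.

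Bridging is inferred from limited evidence, so her own soil must decide. Meanwhile, she should describe the difference as specific to these cylinders.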